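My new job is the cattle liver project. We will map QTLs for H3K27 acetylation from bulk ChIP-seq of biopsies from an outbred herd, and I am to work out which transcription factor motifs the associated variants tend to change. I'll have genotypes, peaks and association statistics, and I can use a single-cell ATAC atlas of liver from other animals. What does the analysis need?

The natural first move is to compare QTL variants with unassociated SNPs over all peaks at once. I'll do that, but it may leave candidates behind. For accessibility QTLs in the eye-antennal disc of inbred flies, testing within each cell population's regions brings out dozens of motifs that the pooled comparison misses. Liver also mixes cell types, but I'm changing species, tissue, breeding structure and assay, so I have to find out whether the gain carries over.

1. I'll run cisTopic on the atlas to get topics, or groups of co-accessible regions, and binarize them at 0.985. I'll assign acetylation peaks to these sets by overlap and note how many QTLs are left out.
2. I'll draw 40,000 control SNPs with association FDR above 0.95 at random from across the sets.
3. I'll score both alleles of every variant with Cluster-Buster, counting a difference of more than 3 in either direction as a motif change.
4. For each motif, I'll run Fisher's exact test on QTL versus control and changed versus unchanged, both pooled and per set. Each set must use only its own controls. Otherwise, motifs that are simply common in hepatocyte enhancers could look enriched.
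5. I'll correct over all motif and set combinations and collapse similar motifs into families, since thousands of overlapping motifs offer many chances of a lucky hit.
6. I'll thin to one QTL per peak, rerun both tests with the same cutoff and control pool, still matching controls to sets, and count the families found only within sets.
7. I'll repeat that count on about 100 shuffles of peaks among sets. Each peak will take its QTL and controls along, and set sizes and QTL counts will stay similar.

That last comparison decides the report. If the real sets add clearly more families than shuffled ones, I'll propose the extras as candidates for binding assays. If they don't, I'll hand over the pooled list and make no cell-type claims.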